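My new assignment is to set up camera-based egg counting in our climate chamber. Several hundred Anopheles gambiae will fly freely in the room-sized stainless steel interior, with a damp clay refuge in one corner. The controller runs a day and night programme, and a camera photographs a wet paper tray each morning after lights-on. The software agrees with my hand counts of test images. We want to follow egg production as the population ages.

Ordinarily I would let the chamber go black and trust the morning photograph, but that misses any eggs laid on the steel. This chamber is effectively a walk-in cage with a reflective floor, which females probably mistake for water. Even perfect image counts could badly understate production.

The tray therefore needs its own weak light for the whole of each collection night. I will mount the camera beside the refuge and angle a cool lamp onto the paper, turned down until it only just reveals the tray. Its power must bypass the night programme, and little light should reach the metal. The paper goes in over a wet sponge before dusk, two to three days after each feed.

Since the evidence is only practical experience, I will alternate lamp levels and darkness before starting the age series. Counts from freshly cleaned floor squares, scaled to the chamber floor, will let me calculate tray eggs over tray plus floor eggs. I will fix the lowest level that gives a high share and keep checking the floor as the females age.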